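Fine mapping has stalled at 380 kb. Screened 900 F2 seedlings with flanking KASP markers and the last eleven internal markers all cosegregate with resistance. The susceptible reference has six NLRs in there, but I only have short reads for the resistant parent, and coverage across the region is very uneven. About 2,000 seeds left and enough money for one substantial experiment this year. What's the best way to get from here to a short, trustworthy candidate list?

I would spend the money on PacBio HiFi sequencing of the resistant parent, at about 30-fold coverage per haplotype if heterozygous, or 30-fold overall if inbred. Uneven coverage and stalled recombination suggest structural divergence, so your gene may be absent from the reference, and more F2s may add little.

Assemble with hifiasm, confirm that one contig spans both flanking markers, and annotate everything between them, using NLR-Annotator plus manual checks. Prioritise intact genes that are missing or different in the susceptible parent, then check expression by RT-PCR. Long-read RenSeq is cheaper for a very large genome, but misses other gene types.

Finally, retype your existing recombinants with markers from the new assembly, and save the seeds until you know whether further recombination looks achievable.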